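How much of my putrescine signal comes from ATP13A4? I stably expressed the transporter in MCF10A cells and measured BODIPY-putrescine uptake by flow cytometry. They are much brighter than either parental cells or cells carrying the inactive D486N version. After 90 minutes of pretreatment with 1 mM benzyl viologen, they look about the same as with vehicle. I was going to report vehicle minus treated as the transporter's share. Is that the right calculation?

No, that subtraction would hide real transport. Although benzyl viologen inhibits native polyamine uptake in some cells, ATP13A4 overexpressers can be unaffected. Your transporter's share is wild-type vehicle minus D486N vehicle, after background subtraction.

For a chemical control, give all three lines the competing substrate MGBG, methylglyoxal bis(guanylhydrazone), at 10 µM for 30 minutes. Follow with 1 µM BODIPY-putrescine for two hours, wash and measure. Expect the wild-type signal to drop, perhaps incompletely, while the other two barely move. Include a viability stain, since overexpression sensitizes cells to MGBG.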